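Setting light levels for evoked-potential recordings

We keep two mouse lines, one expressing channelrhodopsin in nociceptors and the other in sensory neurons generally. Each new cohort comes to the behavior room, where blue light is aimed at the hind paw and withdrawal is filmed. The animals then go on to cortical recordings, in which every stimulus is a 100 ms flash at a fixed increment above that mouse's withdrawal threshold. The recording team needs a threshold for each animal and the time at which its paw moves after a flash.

Square pulses can mislead when the question is whether two lines respond alike in general. Abrupt light synchronizes afferents and can hide differences that a slow ramp reveals. That question calls for both waveforms and a comparison of each mouse's latency variability as well as its median. Here, the numbers will only be applied to 100 ms flashes, so ordinary pulse testing measures exactly what is needed.

1. Mount the light and fix the spot size to match the recording rig. A handheld source adds fluctuation, and a different spot recruits a different number of fibers.

2. Measure irradiance at paw level and start low. With a 5 mm spot, thresholds can be below 0.5 mW/mm², so a bright starting point may miss the useful range.

3. Give five 100 ms pulses at each of five intensities. Repeats are needed because withdrawal near threshold is a matter of probability. Two minutes between trials is a practical starting interval for limiting carryover.

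4. Plot the fraction of withdrawals against intensity and estimate the 50% point for each mouse. A line average would overdrive some animals and underdrive others.

5. Give three pulses at each of several increments above threshold, including the one planned for recording. Latency depends on intensity, so it must be measured at the working level.

6. Split the latency histogram at its trough, usually around 75 ms, and report the proportion and latency of fast and slow responses separately. An overall mean can fall where few responses occur. Report nonresponses too.

7. Check the video for aim, look for drift across trials, and give opsin-negative mice the same flashes. These checks catch missed paws, changing sensitivity and reactions to the light itself.

Send the thresholds and timings to the recording team with the spot size and pulse duration attached.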